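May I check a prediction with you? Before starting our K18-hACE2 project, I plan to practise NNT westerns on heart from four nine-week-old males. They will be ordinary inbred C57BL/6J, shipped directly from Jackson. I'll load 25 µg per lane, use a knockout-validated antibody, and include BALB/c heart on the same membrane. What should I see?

Most people would fear that empty lanes could just mean a failed blot, but your BALB/c lane will reveal that.

You are predicting a protein from a strain name, which is unsafe for K18-hACE2. That line was founded on C57BL/6J × SJL/J, which is probably why its members can have intact Nnt and need individual genotyping. Such carry-over requires another strain in the pedigree. Your practice animals are the inbred strain itself, in which the deletion is fixed, with no founding cross to supply an intact copy.

Expect full-length NNT in the BALB/c lane and none in the other four. Run the blot as planned, with no need to genotype these mice.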